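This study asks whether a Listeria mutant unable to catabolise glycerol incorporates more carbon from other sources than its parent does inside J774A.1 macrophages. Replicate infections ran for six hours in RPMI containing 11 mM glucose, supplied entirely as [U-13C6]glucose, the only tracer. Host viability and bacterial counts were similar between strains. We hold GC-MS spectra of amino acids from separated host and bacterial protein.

We will compare bacterial enrichment between strains directly, using the existing samples. After correcting for natural abundance, we will compute percentage excess as 100 × Σ(i × fᵢ)/n, with fᵢ denoting the fraction of molecules carrying i labelled carbons among n.

Glucose can cause false negatives in these macrophages when the label is supplied as glycerol, which calls for a brief glucose-free incubation. Our label is on glucose itself, so that concern does not arise and the medium is suitable. We will report strain differences for each amino acid with confidence intervals, alongside host values.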